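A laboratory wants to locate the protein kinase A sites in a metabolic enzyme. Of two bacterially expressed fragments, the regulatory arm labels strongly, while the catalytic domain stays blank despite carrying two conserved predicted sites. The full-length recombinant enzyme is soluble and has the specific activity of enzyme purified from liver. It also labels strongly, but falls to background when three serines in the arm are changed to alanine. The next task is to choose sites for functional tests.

Proceed with the three serines in the arm, and set the catalytic domain aside. Make each single alanine substitution in the full-length enzyme, and assay the mutants beside the wild type, with kinase-dead, tag-only, and no-substrate controls. Subtract background and divide by the moles of substrate loaded. Then seek the confirmed sites in native protein, and test alanine and glutamate versions for rescue of cells lacking the enzyme.

A blank domain calls for more work when the only evidence comes from a bacterial fragment that may have misfolded. Such a fragment can hide a site that a shorter piece would present well, so nested pieces of about 120 residues are normally tested before the region is dropped.

Here, however, the kinase has already been offered the catalytic domain within a complete enzyme whose normal activity shows that it is folded. That protein loses its labeling when the arm serines are removed. The conclusion therefore does not depend on how the isolated domain folded, and cutting it further could expose residues that are normally buried.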